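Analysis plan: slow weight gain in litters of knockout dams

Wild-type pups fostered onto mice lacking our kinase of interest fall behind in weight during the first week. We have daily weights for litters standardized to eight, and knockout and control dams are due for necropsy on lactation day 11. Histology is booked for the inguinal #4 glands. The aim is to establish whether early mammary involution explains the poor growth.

Analyze thoracic #3 alongside #4 as a primary sample from every dam. Pups depend on all five pairs, and #3 can involute while the same mouse's #4 retains normal markers.

Keep the positions separate and compare genotypes within each, counting dams as replicates. Call involution wherever alveolar loss coincides with increased pSTAT3 and cleaved caspase-3 and decreased pSTAT5. A negative #4 result will be reported for that gland only, since it cannot exclude involution as the cause of slow growth. How often the positions disagree is unknown, so present both results for each dam.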